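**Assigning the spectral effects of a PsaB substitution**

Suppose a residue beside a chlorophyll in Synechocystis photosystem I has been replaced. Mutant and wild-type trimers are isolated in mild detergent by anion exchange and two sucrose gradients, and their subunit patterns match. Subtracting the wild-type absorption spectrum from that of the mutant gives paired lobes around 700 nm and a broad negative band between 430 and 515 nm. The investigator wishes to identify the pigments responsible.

Although the negative band suggests carotene loss, extra loose carotenoid in the wild type looks the same. Two gradients may leave such pigment behind, HPLC counts it along with integral pigment, and replicates may reproduce the imbalance. The useful test is whether the band survives further purification.

Record both spectra at an absorbance near 0.8 at 680 nm. Dilute the samples twofold with sucrose-free buffer containing 0.05% dodecyl maltoside, and centrifuge them in parallel on fresh 10–30% sucrose gradients at 240,000 × g for 12 hours. Remeasure the trimers. Divide each baseline-corrected spectrum by its 550–750 nm area, multiply by its chlorophyll count per monomer, and overlay the differences from the two stages.

A blue band that disappears while the red lobes remain was loose pigment. Stable features larger than wild-type variation are candidate mutation effects, to be confirmed by pigment analysis or structure. Changing red lobes suggest damage or free chlorophyll. The number of gradients needed is poorly established, so repeat the run if the blue band is still shrinking.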